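In adult zebrafish hearts regenerating after part of the ventricle is cut away, collagen-producing fibroblasts respond without detectably inducing α-smooth muscle actin (Acta2), a standard marker of activated fibroblasts (myofibroblasts) in mammals. Cells expressing a col1a2 fibroblast reporter become more numerous, and the activation genes postnb and fn1a/b rise strongly in fibroblasts and epicardium (the heart's outer layer), measured together. Yet acta2 RNA in that population is not raised at three, seven or fourteen days, nor are non-vascular Acta2+ cell counts at three or seven. Relying on Acta2 would miss the response.

When the broad metalloproteinase inhibitor GM6001 blocks regeneration, non-vascular Acta2+ cells do increase at day seven, but they lack the reporter. They are probably not fibroblasts, although they could be fibroblasts that the reporter misses. Their origin, contractility and role in scarring aren't established. Acta2 also rises in some non-regenerating zebrafish mutants.

Judge activation by counting reporter-positive cells at three and seven days and measuring postnb and fn1a/b in the epicardial/fibroblast population, against uninjured hearts. Both measures detect the response that Acta2 misses. Do not identify fibroblasts by col1a2 RNA alone, because the heart's inner lining also transcribes it.

To check what Acta2 means in your experiment, co-stain it with the fibroblast reporter and a nuclear dye in a few uninjured, injured and, if relevant, treated hearts at day seven. Use vessel walls as the positive control, but exclude them from counts. Scoring about 650 cells per heart in the lower ventricle is workable.

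If Acta2 rises mainly in labelled fibroblasts, use double-positive counts as an activation measure. If it rises outside them, first try tcf21 (fibroblasts and epicardium) and fli1a (vessel and heart lining) to identify the cells. If it stays flat, measure postnb or fn1a/b before concluding that fibroblasts are inactive.

Acta2 remains useful for marking zebrafish vascular smooth muscle and for comparing treatments without claims about cell identity. Its RNA also marks activated fibroblasts three days after infarction in adult and eight-day-old mice. This contrast may reflect species differences in fibroblast differentiation, or simply the different injuries. In one-day-old mice Acta2 is less informative, because fibroblasts already express it and induce it only weakly.

Whether fibroblasts induce Acta2 after freezing injury, genetic ablation or other blocks to regeneration, in later scars, or in other fish and amphibians isn't established, so run the co-stain there. If you cannot co-label, report "Acta2+ cells of undetermined identity", avoid "myofibroblast-like", and base any claim about fibroblast activation on a separate measurement.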